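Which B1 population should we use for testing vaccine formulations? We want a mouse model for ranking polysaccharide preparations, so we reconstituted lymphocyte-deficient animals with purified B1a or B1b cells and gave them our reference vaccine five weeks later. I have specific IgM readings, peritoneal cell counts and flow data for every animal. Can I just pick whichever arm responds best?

Count B1a and B1b cells separately in each animal before choosing. Multiply its live peritoneal yield by each population's proportion of live cells, then graph specific IgM against each number, marking the arms.

The B1a arm can acquire plenty of CD5-negative cells and respond as strongly as the B1b arm. Neither arm averages nor IgM per total B cell would expose that. Antibody tracking B1b numbers within both arms would favor B1b cells.

Reports are few and conflicting, so verify in your flow data that this mixing occurs with your protocol.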